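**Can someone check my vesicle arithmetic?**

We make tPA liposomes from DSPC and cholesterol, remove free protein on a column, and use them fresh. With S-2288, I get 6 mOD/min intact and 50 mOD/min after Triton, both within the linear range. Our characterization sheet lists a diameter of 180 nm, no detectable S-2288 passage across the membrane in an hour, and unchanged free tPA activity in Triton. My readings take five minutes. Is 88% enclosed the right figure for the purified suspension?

**Best answer:** Color develops wherever active enzyme meets substrate. In an intact suspension with sealed membranes, only tPA in the medium or on the outer surface contributes. Detergent exposes the rest, so the increase represents enclosed enzyme.

This reasoning fails if substrate can get to the cargo beforehand, as can happen in echogenic liposomes reconstituted after freeze-drying. Enclosed tPA is then mistaken for external enzyme. Experience with those preparations is inconsistent, so anyone using them should check for activity that survives excess PAI-1 and is lost when detergent precedes the inhibitor.

Your fresh vesicles exclude S-2288 for much longer than the assay lasts, which settles that question. You have also ruled out a direct effect of Triton on the enzyme. Go ahead with the standard calculation:

100 × (50 − 6)/50 = **88% enclosed**.

Describe it as the percentage of active tPA enclosed in the purified suspension. If you also want the loading yield, divide the total enclosed activity recovered by the activity you originally added, allowing for volumes and dilutions.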